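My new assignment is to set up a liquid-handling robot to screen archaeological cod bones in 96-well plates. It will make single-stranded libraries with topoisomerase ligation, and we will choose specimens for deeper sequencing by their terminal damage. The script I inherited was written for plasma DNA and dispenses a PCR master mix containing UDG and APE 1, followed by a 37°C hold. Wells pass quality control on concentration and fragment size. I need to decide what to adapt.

Automation leaves the chemistry unchanged. That hold digests dimers through a uracil in the first adaptor, but old cod DNA contains uracil too. Although the robot has already copied the strands, those copies still await fill-in. Whole plates could lose their 3′ C-to-T signal, retain 5′ damage and pass both automated checks.

I'll stock the deck with a short first adaptor bearing dSpacer, a stable abasic substitute, at the former uracil position, ordered 5′-phosphorylated and HPLC-purified. Then I'll delete UDG, APE 1 and the 37°C hold. The run becomes ligation, Taq extension, second adaptor attachment, purification, five minutes at 72°C in PCR mix, and cycling with a uracil-tolerant polymerase.

The cost is weaker dimer control in nearly empty wells. My pilot plate therefore needs blanks and a column of decreasing inputs to locate the practical minimum.

Since the damage effect has had little testing, I'll also include digested and undigested aliquots of one extract. I'll release the script once light sequencing shows C-to-T increasing toward both termini in the dSpacer wells.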